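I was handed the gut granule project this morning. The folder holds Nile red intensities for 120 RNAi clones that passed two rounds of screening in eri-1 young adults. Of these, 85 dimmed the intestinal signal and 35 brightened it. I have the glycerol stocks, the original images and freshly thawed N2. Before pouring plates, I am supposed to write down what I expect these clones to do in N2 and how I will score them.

A knockdown can move this signal one way in eri-1 and the opposite way in wild type, sometimes strongly. Scaling every effect down would never predict that. My forecast is therefore many weaker hits plus perhaps half a dozen reversals, although the evidence for that rate is thin.

I need both strains together, stage-matched, with pgp-2 and glo-3 as dimming controls. Tests must be two-sided, or I will discard the reversals myself. For each strain I will calculate log2(knockdown signal / its own empty-vector signal), then plot N2 against eri-1 with the diagonal and both zero axes. My categories are retained, weakened, unresolved and reversed. The last requires confidence intervals on opposite sides of zero and an independent repeat.

What would explain a flip? After checking images for sick or arrested worms, I will dilute that clone with empty-vector bacteria in eri-1. Getting the N2 direction would implicate knockdown depth. Otherwise I will compare gut-only with neuronal knockdown, since eri-1 opens up resistant tissues. Both explanations are unproven, and any regulator label can wait for a mutant.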